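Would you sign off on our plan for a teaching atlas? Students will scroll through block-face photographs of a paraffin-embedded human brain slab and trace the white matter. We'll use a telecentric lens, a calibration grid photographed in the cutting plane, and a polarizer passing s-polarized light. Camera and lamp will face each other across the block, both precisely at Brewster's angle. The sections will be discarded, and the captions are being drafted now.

Most people would query the squashed oblique view, but your lens and grid let you correct that with an affine transform.

My concern is that the optics are optimized for seeing a surface, whereas the audience needs to see what it is made of. A strong reflection can give an excellent record of polish and scratches while concealing differences between materials.

With brain in paraffin, precise Brewster alignment keeps deeper tissue out of the picture, but leaves the anatomy washed out and crossed by knife marks. The explanation is unconfirmed, though glare from the wax probably overwhelms the light that the tissue returns. Your students would struggle to find the border, and you would have no sections to fall back on.

I would sign after one change. Cut until gray and white matter are both exposed, then lift the lamp a few degrees and tilt it down toward the face, without touching the camera or polarizer. Compare several heights on that face, since the evidence is qualitative and supplies no standard value. Pick the most legible one in which submerged tissue is negligible. For an atlas you will be tempted to continue until the stripes vanish, but students would then be tracing structures from below the plane. Reduce the leftover stripes afterward by normalizing each image column against its neighbors.

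Also hold back any caption that calls white matter lighter or darker. The order can invert when the lamp moves, so write those from the anatomy once the lighting is fixed.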